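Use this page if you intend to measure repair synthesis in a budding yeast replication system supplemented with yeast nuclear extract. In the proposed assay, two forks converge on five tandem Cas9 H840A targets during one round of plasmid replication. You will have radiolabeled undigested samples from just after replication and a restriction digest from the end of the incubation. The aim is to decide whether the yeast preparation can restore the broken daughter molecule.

A substrate that breaks efficiently need not report repair well. In Xenopus egg extract, converging forks collapse readily at five H840A targets without detectably completing synthesis, whereas one target gives sparse collapse and detectable, variable synthesis. Whether yeast proteins behave alike is an open question. If they do, the array would make a competent preparation look inactive.

1. Include a one-target plasmid, and repeat the pair independently, to separate the array's effect from the preparation's ability.
2. Give each a nuclease-dead reaction to define the signal without collapse.
3. Calculate the collapsed fraction as f = 2L/(L + C), from early linear (L) and circular (C) monomers. Measure carefully, since overestimates imitate repair.
4. Normalize the final target fragment to an unnickable fragment and the dead reaction. Compare it with 1 − f/2, adjusted for replication efficiency, because unbroken daughters supply that much without any repair.
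5. Characterize smears and shifted bands, which could contain overlooked products.
6. Retain the array if it clearly beats baseline and matches one target per collapse. If it repairs less, adopt the one-target plasmid.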